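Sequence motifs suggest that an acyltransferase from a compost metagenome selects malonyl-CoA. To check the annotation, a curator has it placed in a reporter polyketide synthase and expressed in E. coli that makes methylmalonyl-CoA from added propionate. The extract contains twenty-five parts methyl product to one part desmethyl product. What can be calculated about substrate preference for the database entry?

These products arise from two extenders competing for one module, so dividing their incorporation rates gives desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S representing module selectivity. Propionate raises the denominator while native malonyl-CoA stays scarce. Thus 1/25 could mean S = 0.04 with equal pools, or S = 20 with a 500-fold methylmalonyl-CoA excess.

To distinguish them, express MatC and MatB, which import and activate malonate, and feed 20 mM neutralized malonate alongside propionate. Ratios can shift over a hundredfold. Check for a desmethyl titre increase requiring both genes and malonate. Until tested this way, the preference remains undetermined.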